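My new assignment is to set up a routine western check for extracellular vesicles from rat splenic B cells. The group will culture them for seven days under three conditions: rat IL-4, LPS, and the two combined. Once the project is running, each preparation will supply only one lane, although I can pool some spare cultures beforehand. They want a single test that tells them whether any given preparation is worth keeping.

Most people would reach for CD81, since B cells express it, and try it on whichever culture yields most. That could mislead me. In mouse splenic B-cell vesicles, the detectable tetraspanins follow the stimulus. Seven days of IL-4 alone gives reliable CD9 but unreliable CD81 and CD63. LPS brings strong CD81, and LPS with IL-4 adds strong CD63. A test set up on activated cultures could wrongly reject the IL-4 group.

For mice I'd simply choose CD9. But the evidence is thin even there, the CD63 signal may be inflated by an engineered reporter, and I can't assume rats match. CD9 is my leading candidate, and a pilot in every condition has to decide.

1. I'll pool spare cultures separately for each stimulus and carry cell-free medium through everything, because serum can supply CD9.
2. I'll clear at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, then pellet at 118,000 × g for 70 minutes.
3. I'll load about 10 µg per lane in non-reducing SDS buffer, next to lysate and the medium control, and inspect the Ponceau stain.
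4. I'll compare CD9, CD81 and CD63 using rat-reactive antibodies, and choose one that is clear in all three groups, watching the IL-4-only lane most closely. If routine samples can't spare 10 µg, I'll find the lowest detectable load now.
5. Assuming CD9 wins, I'll cut routine membranes near 50 kDa, using the lower piece for CD9 and the upper for calnexin, at about 90 kDa.
6. I'll pass preparations whose marker stands above the medium control and whose calnexin is undetectable, provided the lysate shows it. A missing marker band means checking a known positive before rejecting anything.

I won't treat a blank for the other two tetraspanins as failure, or a pass as a promise of downstream quality.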